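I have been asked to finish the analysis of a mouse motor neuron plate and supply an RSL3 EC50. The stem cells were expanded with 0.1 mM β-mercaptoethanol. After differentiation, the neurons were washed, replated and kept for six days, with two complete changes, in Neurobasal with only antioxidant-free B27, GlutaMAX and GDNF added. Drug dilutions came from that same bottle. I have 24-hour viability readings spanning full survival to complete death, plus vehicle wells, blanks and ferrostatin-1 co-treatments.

The β-mercaptoethanol (BME) catches my eye first. When it is present during treatment, it can shield neurons from RSL3, even though the drug inhibits GPX4 downstream of cysteine supply and even with antioxidant-free B27. Labs differ on whether they see this, so anyone dosing in such a medium should check by running curves with and without it.

Was any present during treatment here? It belongs to the expansion recipe. The neurons were washed and then spent six days in a medium made without it, and the complete changes take care of carryover. The dilutions did not bring it back. There is nothing to remove, so I can analyze this plate as it stands.

I will calculate percent viability as 100 × (treated − blank) / (vehicle − blank), then fit a four-parameter logistic curve against log concentration. The readings cover both plateaus, which should constrain the midpoint. After checking that ferrostatin-1 prevented the death, I will send the EC50 with its confidence interval, the exposure time and the medium recipe.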